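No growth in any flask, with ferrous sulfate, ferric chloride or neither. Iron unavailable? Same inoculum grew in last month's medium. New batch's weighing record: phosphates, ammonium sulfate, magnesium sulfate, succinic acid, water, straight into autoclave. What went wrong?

The medium is almost certainly too acidic, because the record shows no pH adjustment. In the usual recipe, 4 g/L succinic acid overwhelms the phosphate buffer and leaves the pH around 5, where the acidity and undissociated succinic acid can stop growth. Iron is unlikely to be the cause, since neither salt helped and trace contamination normally supports some growth even when none is added.

Check the pH of the leftover medium or an uninoculated flask; indicator paper is good enough. If it is low, remake the batch and bring it to pH 7.0 with NaOH before making up to volume and autoclaving. Expect to need roughly 14 mL of 5 M NaOH per litre for that amount of acid. You can also rescue unused medium by titrating a sample and adding the scaled amount of sterile NaOH to the rest. Inoculate afresh, and add a line for measured pH to the weighing sheet.

If the pH is already near 7, compare the weights and reagent bottles with last month's, then grow a fresh inoculum side by side in remade medium, any remaining old medium and LB. Growth in the remade medium points to a one-off batch error, growth only in the old medium and LB points to a reagent or the water, and no growth anywhere points to the inoculum or incubation.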